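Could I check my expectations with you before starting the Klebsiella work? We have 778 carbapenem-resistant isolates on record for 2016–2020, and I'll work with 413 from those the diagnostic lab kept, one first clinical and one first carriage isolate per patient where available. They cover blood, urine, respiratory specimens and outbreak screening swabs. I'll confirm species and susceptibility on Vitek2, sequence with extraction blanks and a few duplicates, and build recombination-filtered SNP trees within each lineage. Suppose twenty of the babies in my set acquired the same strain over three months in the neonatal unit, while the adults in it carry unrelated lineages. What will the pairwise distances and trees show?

The twenty babies should form one tight cluster, typically zero to roughly ten SNPs apart, while the adults' isolates will differ from them by thousands to tens of thousands of core SNPs and belong on separate lineage trees.

Klebsiella accumulates only a handful of substitutions per genome per year, so three months allows little divergence, and filtering recombination removes imported blocks that would inflate the distances. Expect a shallow, nearly star-shaped clade, with several identical genomes and too little structure to say who infected whom. A baby's carriage and clinical isolates of that strain should be identical or a few SNPs apart, and your duplicates should match.

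I did wonder about using only 413 of 778 isolates, since a lab may preferentially keep blood and outbreak cultures. That could affect an estimate of how common this strain was across the hospital. But these twenty babies are already in your set, and leaving other isolates out cannot make their genomes more alike. The neonatal cluster will stand out clearly.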